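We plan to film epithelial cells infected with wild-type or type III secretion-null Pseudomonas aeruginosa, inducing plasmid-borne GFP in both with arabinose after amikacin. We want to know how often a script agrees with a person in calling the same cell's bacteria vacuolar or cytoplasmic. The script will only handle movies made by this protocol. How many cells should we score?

Your labelling acts on living bacteria in every group, and such treatments can alter what they reveal. Calcium indicators, for instance, can make the mouse neurons that express them more excitable. Here, induction can reduce secretion and cytoplasmic spread, making wild type resemble the mutant.

That misleads anyone who takes the frequency of spread as natural. You, however, are comparing two readings of one image, made under the conditions in which the script will work. Spread may well be reduced, but both scorers see the same cells.

Induce both strains as planned. Score about 100 cells of each class, blind to the script's calls and drawn from several infections. Near 90% agreement, that gives a 95% interval of roughly six percentage points either way, or wider if errors cluster by movie. Report agreement separately for each class.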